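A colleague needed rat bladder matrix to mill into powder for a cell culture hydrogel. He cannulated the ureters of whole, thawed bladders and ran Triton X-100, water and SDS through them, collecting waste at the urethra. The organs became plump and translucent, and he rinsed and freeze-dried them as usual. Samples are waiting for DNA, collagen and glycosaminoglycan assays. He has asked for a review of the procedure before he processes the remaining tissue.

The procedure needs one main revision: he should trim off each apex before starting the pump. Plump organs are retaining fluid, and translucency does not show that DNA has gone.

Wall thinning may seem irrelevant for a powder, but composition carries through to the gel. A bladder perfused while full can lose about half its collagen and more of its glycosaminoglycans, yet hold two to three times the DNA of one that drains freely. Extending SDS would sacrifice more glycosaminoglycan for little gain.

He should feed both ureters at 3 ml/min and leave the cut unobstructed, reopening it at any sign of swelling. A suitable sequence is 6 hours of 1% Triton X-100, 1 hour of deionized water, 2 hours of 1% SDS and a 24-hour water rinse.

Support for this is modest and does not extend to gel quality. He should compare a small revised batch with his first batch and native tissue by dry weight, inspect DAPI sections before milling, and check gelation and cytotoxicity. DNA above 50 ng/mg may call for nuclease.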